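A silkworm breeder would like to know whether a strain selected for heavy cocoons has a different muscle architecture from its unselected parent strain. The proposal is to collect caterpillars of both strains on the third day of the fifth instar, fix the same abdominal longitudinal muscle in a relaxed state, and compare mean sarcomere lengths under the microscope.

Heavy cocoons usually come from large caterpillars, so these strains may differ in size on the same day. In Drosophila larval ventral-longitudinal muscle, sarcomere length correlates with body size. Laboratories have had mixed results with that, and whether silkworms share it needs checking.

A fibre's length L is its number of sarcomeres in series times their mean length s. If larger animals only add sarcomeres, s stays constant. If their sarcomeres also lengthen, s rises with L at some slope k. Strains whose fibres differ by ΔL would then differ by roughly k × ΔL through size alone.

Find k by plotting s against L for about 20 parent-strain fifth instars, small through large. Pin them all alike, because stretch raises both quantities.

If k × ΔL is appreciable, compare an overlapping range of fibre lengths narrow enough to make it small. If selection itself lengthened the fibres, begin instead with L as a covariate. Give unadjusted results alongside, since this remedy is uncertain and could cancel a real sarcomere change that lengthened the fibres. Use the simple strain comparison only if k × ΔL is securely negligible.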